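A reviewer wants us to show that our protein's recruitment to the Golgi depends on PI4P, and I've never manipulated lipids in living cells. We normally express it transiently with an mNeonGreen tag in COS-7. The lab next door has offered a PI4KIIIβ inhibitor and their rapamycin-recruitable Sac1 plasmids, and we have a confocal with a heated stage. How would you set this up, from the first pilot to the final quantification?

Make Sac1 your main experiment, with the inhibitor as support, since other kinases also supply Golgi PI4P.

Pilot the Golgi FRB anchor and FKBP-Sac1 with a PI4P reporter such as P4M. Image dim cells at 37°C, 18 to 24 hours after transfection, every 30 seconds for five minutes before and 20 after adding 100 nM rapamycin. Once the reporter leaves, repeat with your protein, including catalytically dead Sac1 and vehicle controls. Separately, try the inhibitor for 30 minutes (about 1 µM for PIK93).

Measure background-subtracted Golgi to cytosol intensity, normalized to baseline, masking on the anchor, which also shows whether the Golgi stays intact. Collect 15 to 20 cells per condition in each of three experiments, and run statistics on experiment means. Partial release may indicate a second partner, often Arf1.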